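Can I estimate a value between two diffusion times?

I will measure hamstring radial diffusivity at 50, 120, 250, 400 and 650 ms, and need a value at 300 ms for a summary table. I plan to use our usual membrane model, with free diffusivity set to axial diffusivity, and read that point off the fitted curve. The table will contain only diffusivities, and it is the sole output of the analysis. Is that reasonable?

Yes, provided the curve follows your measurements closely.

Fixing free diffusivity, D0, causes trouble in random permeable barrier fits when the parameters are converted into tissue properties. If D0 is too high, the membrane time scale and density parameter shift to compensate, making fibres appear smaller and more permeable. If it is too low, they appear larger and less permeable. Someone comparing fibre sizes would therefore need free regional fits and several D0 settings to see whether the ranking held.

Your only output, however, is a diffusivity between two measured times. The compensation that distorts the parameters helps keep the curve near the data, and the curve is all you are using. A close fit is sufficient, whether or not axial diffusivity equals the true D0.

Run your normal fit and plot it over the five points. Check that the residuals are small and show no systematic pattern, particularly at 250 and 400 ms. Then evaluate the curve at 300 ms and enter it in the table as an interpolated value.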